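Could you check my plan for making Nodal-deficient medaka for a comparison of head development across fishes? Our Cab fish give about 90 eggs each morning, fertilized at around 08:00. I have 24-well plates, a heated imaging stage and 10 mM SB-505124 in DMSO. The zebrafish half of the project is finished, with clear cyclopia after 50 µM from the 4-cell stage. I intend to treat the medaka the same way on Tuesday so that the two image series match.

Move the treatment to the afternoon. Medaka given SB-505124 before the blastula stage have been reported to disintegrate, for unknown reasons, so copying your zebrafish schedule is likely to leave you with no heads to compare. The dose should also come down to 7.5 µM, which is enough despite the tough chorion.

1. Collect the eggs and tease them apart with forceps, keeping the chorions on.
2. Put them in 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. Distribute them into your plates and hold them at 28 °C with no inhibitor.
3. Start inspecting them at about 14:00. You want stages 10–11, which usually fall 6–8 hours after fertilization. Go by appearance, and set aside any that are not yet blastulae. Do not let them run on into gastrulation, because Nodal will have acted by then.
4. Replace the medium with 7.5 µM inhibitor and leave it on. Stock volume is final volume multiplied by final concentration and divided by stock concentration, so 12 mL takes 9 µL of your stock. Give sibling controls 9 µL of DMSO in 12 mL.
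5. Take a frame every 5 minutes at 28 °C from roughly 8 to 45 hours after fertilization. Yolk, oil droplets and filaments obscure the defects until late segmentation.
6. Score intact embryos for somite loss, severe central nervous system defects and cyclopia, which is common but need not appear in all. Keep a separate tally of those that disintegrate.

If treated embryos break up while controls thrive, review the stage at dosing first. If they survive with mild defects, change the concentration without moving the start.

This recipe rests on one strain in one laboratory and is not a proven optimum. You can check it in your fish by crossing a few starting stages with a few doses, then choosing a stage that preserves survival and the lowest consistently effective dose.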